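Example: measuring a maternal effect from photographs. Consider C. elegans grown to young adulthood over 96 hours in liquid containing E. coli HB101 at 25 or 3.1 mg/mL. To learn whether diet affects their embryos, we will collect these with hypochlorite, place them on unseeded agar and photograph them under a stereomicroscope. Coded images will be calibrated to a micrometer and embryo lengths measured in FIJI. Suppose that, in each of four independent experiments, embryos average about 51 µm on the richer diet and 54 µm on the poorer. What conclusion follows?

What we measure in FIJI is the distance between the two ends of an eggshell. That shell forms inside the mother just after fertilisation and keeps essentially the same dimensions as the embryo develops. If diet had no effect, we would expect matching means, with small differences in either direction. Instead we have 3 µm, about 6%, in the same direction four times.

Could something else give that signal? Poorly fed mothers may develop more slowly and so be younger at collection. But younger mothers tend to make smaller eggs, so this would more likely hide our difference than create it. We might also collect a different mix of embryonic stages, but older embryos simply fold up inside the same shell.

Could the longer eggs just be narrower? If we treat an egg as an ellipsoid, its volume scales with length times width squared. At unchanged width, we gain about 6% in volume, whereas a narrowing of about 3%, roughly 1 µm on a typical 30 µm width, would cancel that gain. That is small enough that we would need widths from the same photographs before making a claim about volume. Nothing here suggests narrowing, though, and even if it occurred, the embryos would still be longer and diet would still have affected them, which is what we set out to learn.

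We conclude that maternal diet affects embryo length under these conditions. Mothers grown on 3.1 mg/mL HB101 produce embryos about 3 µm, or 6%, longer than those grown on 25 mg/mL.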